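Anyone mapping accessible DNA might expect one reaction temperature to serve all nuclei. But the 37°C that suits enzymatic tagging of unfixed nuclei shortchanges formaldehyde-fixed ones, whose promoter signal is stronger at 55°C. Fixed material therefore looks poorer than it need be.

Likewise, a modeller might select time points by one rule when comparing real and simulated neurons. Choosing highly active moments reveals the recordings' geometric pattern, while choosing randomly favours simulations that lack oscillations. In each case the common setting handicaps one side, and replication only reproduces the handicap.

**Worked case**

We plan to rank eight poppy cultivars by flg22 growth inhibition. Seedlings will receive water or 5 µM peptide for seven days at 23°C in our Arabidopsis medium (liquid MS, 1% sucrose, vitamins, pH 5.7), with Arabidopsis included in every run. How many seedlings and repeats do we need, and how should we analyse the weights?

These cultivars also share a setting developed for different material, with sugar in place of temperature or selection rule. On the limited evidence available, it shrinks poppy's response unevenly, so extra replicates could lend confidence to a misleading ranking.

Fix the medium first: 1% sucrose can make responsive poppies appear insensitive, however well Arabidopsis performs. Pilot 0% against 1%, each with mock and peptide, holding MS strength and replacement constant. Plan the ranking in sucrose-free liquid, allowing for an effect near 25%, with at least eight seedlings per treatment and an independent repeat. Calculate inhibition as 100 × (1 − mean treated weight / mean mock weight) within each cultivar, medium and experiment, and never pool across sugar levels.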